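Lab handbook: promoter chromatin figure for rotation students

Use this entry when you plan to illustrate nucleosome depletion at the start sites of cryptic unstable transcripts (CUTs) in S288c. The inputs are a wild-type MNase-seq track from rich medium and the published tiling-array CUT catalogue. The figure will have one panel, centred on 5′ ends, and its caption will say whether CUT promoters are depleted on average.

1. Keep the whole catalogue. Entries that rrp6Δ RNA-seq does not recover dominate its mild 3′ dip, so claims about that end require retesting and splitting. This figure concerns 5′ depletion, which persists in CUTs freshly called from RNA-seq.
2. Extract a 500 bp window around each start, reversing minus-strand entries so that promoters lie on the same side.
3. Average occupancy at each position, since the pooled curve answers this question adequately.
4. Present the trough as 5′ nucleosome depletion at CUTs, with no further sorting of entries.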